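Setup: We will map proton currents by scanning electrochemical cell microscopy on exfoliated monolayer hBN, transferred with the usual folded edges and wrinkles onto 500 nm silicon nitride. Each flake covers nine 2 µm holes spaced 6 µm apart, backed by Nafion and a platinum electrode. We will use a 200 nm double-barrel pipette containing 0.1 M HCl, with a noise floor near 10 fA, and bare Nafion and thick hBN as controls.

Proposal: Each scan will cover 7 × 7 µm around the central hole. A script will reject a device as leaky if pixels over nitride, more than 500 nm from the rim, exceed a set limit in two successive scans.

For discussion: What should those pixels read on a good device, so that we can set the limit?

A steady current at our platinum electrode needs a continuous ionic path from the meniscus to the Nafion, and 500 nm of sound nitride blocks that path whether or not protons cross the hBN. Flat, supported regions should therefore read zero within our roughly 10 fA noise, once the amplifier offset is removed and the landing transient has decayed. The current between the barrels returns through the pipette, so it confirms contact without adding to this reading.

The geometry rules out two other sources. A meniscus about 200 nm wide should not reach the hole from 500 nm away unless it spreads badly. The neighbouring holes are also outside the scan, since their nearest rims lie 5 µm from the centre and we only go out to 3.5 µm.

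The wrinkles are harder to dismiss. A proton that crosses the monolayer over nitride normally reaches a dead end, but beneath a wrinkle it enters a channel that may lead to any of our nine holes. If that channel has taken up water from the hydrated Nafion, or some Nafion during casting, it could complete the circuit. An intact flake could then show real current micrometres from a rim. Folds could do something similar, and an exposed edge could admit acid directly, although the edges should lie well outside our scan. Requiring two successive scans removes random spikes, but a conducting wrinkle would probably appear in both, so our script could reject a good device.

We can be confident about the baseline on flat regions, but much less sure how many wrinkles will conduct, or how strongly. Their shape should help us recognise them. We would expect narrow lines that follow the topography, whereas a general leak should raise the current over a broad area. Raising the limit enough to pass those lines would only make us less sensitive to such leaks.

We should therefore set a provisional limit of about 30 fA above the offset and apply it to the median of the flat nitride pixels, keeping the two scan rule. Wrinkles and folds should be masked using the height map and reported separately. Before fixing the number, we should confirm that flat, supported regions of our thick hBN control fall comfortably below it.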